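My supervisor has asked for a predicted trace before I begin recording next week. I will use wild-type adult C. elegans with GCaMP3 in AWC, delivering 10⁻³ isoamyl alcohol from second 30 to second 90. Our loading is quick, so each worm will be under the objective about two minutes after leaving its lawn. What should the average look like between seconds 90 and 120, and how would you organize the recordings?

The AWC calcium rise after a brief odor pulse depends on time away from food, to the point that recently fed adults may show none. Draw your predicted mean at about zero ΔF/F₀ from second 90 to second 120. Even a modest bump would assume that feeding only weakens the response, and your strong stimulus is unlikely to compensate.

I would organize the week as follows.

1. Begin by comparing your quick-loaded worms with separate batches kept on bacteria-free agar for 15, 30, 60 or 120 minutes. Other groups' experience varies, so treat this as a real test of the flat prediction.
2. Collect ten animals or more per batch, noting the total delay between lawn and odor.
3. Add buffer-to-buffer switches at each delay, because noise produces positive maxima and long fasting can increase spontaneous activity.
4. Take F₀ from seconds 20 to 30, calculate (F − F₀)/F₀, and inspect each animal's peak as well as the average.
5. Use the briefest fast that consistently exceeds buffer for later work, and include such animals whenever you image fed ones.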